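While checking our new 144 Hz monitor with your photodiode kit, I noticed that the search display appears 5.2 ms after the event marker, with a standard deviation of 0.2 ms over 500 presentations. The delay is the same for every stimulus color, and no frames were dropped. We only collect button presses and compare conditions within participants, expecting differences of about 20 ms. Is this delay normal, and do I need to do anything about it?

Yes, that's normal, and you don't need to change anything. At 144 Hz a frame lasts about 6.9 ms, and because the screen draws from top to bottom and the pixels take time to respond, a 5.2 ms lag is unremarkable. A standard deviation of 0.2 ms with no dropped frames is very good timing.

The delay adds the same amount to every response time measured from the marker, so it cancels when you compare conditions. The jitter is negligible beside a 20 ms effect and ordinary variation in button presses.

Note the delay and photodiode position for your methods, keep the monitor settings as they were for the test, and go ahead with data collection.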